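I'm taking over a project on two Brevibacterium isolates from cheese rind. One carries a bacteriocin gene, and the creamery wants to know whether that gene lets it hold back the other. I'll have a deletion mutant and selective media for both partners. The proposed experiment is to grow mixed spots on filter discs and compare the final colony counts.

The key step is to dry some of the mixed discs and let them regrow, alongside the ordinary ones. With syringacin M in one Pseudomonas syringae pair, that uncovers suppression which undried culture misses, so a negative from my routine assay alone would be weak evidence.

I'll set up target plus producer and target plus mutant, both 1:1. Once they have grown, half the discs will spend 4 hours off the agar at room temperature and 32.5% humidity. Then all move to fresh plates, with growth times adjusted for these slower organisms. Drying can kill on its own, so I'll check for similar producer and mutant recovery and compare target counts within each treatment.

Is it sure to work? No. The effect isn't established for other bacteriocins or for rind bacteria, and this parallel run is how I find out. If nothing suppresses the target, I'll verify its sensitivity and seek the protein in cells and cell-free washes. I'll stay with undried discs if they show suppression, and switch to drying and regrowth if it appears only there.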